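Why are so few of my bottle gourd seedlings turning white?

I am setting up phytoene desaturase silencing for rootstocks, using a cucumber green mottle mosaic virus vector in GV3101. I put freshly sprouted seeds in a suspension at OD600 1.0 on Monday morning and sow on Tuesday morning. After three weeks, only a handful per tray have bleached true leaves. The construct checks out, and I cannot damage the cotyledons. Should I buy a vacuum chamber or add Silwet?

Try diluting your bacteria to OD600 0.4 first. Your present density comes from leaf infiltration and can be far too high for seeds that stay immersed all day. In bottle gourd, it can make the difference between most seedlings bleaching and only about a quarter doing so. Stress or plant defences might explain this, but the cause is not established.

Resuspend a 24-hour culture in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. For 50 mL, you need 50 × 0.4 ÷ stock OD600 millilitres of stock, so a reading of 1.6 means 12.5 mL plus 37.5 mL of buffer. Keep your Monday-to-Tuesday soak and score at three weeks. You may well need no vacuum, Silwet or cysteine.

The precise optimum rests on little evidence, so check your cultivar with replicate batches from 0.2 to 1.0 in steps of 0.2, counting healthy bleached plants per seed treated. Run empty vector at each density, since heavy inoculation can mimic bleaching. Before grafting, verify the depth of knockdown by RT-qPCR in the tissue you care about.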